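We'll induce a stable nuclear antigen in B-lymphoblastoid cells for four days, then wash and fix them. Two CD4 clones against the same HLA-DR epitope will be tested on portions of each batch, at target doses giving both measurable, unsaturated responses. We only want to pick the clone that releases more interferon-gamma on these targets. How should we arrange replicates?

Best answer: Inducer carryover affecting the clones is the obvious worry, but your targets are washed before they meet any T cells.

You are sampling a system that may still be building up after switch-on, and that distorts any rate attributed to its final step. For class II, antigen accumulation can add days, which is why replenishment is better timed after stripping for 20 minutes on ice at pH 3.1.

You aren't estimating a rate, though. Presentation may well be below its plateau on day four, but both clones meet identical fixed cells, so the delay is shared.

Keep your induction schedule. Prepare at least three independent batches, and test both clones on the same plate in triplicate, with equal T cell numbers. Subtract the usual antigen-negative background, average the wells, and compare the clones as pairs within batches.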